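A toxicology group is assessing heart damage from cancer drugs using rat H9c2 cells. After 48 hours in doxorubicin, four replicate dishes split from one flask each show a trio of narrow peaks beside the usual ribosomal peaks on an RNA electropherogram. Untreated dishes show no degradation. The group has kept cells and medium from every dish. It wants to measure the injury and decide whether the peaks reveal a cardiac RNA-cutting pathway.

**Question 1. What must be settled before a pathway is proposed, and how?**

The group must find out whether these dishes carried Mycoplasma, by running PCR on the retained material. Diffuse fragments are the usual result of chemotherapy in clean cells, but infection can make the breakdown look precise and possibly stronger. Sister dishes share their parent's infection, and undegraded controls cannot rule it out. For now, the peaks should be labelled as possibly caused by contamination.

A positive result means repeating the work with clean cells, or with cured cells that have been retested. Conversion to a smear points to infection, while persistence justifies studying specific cleavage. This comparison matters because the effect's generality is unsettled, and apoptosis or antiviral responses can also yield narrow peaks.

**Question 2. How should the damage be measured in clean cells?**

Start with 1–10 µM doxorubicin over 24–72 hours, and process untreated dishes in parallel. Rough handling is an unlikely explanation if controls stay intact while smearing rises with exposure. Then calculate:

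RNA disruption index = total abnormal peak area / (28S area + 18S area).

Include the diffuse signal between the main peaks and below 18S, use identical windows throughout, and express each value relative to its matched control. Published figures rely on proprietary software and may differ. Select doses yielding more than roughly 5 ng/µL of RNA, and report samples degraded beyond scoring, since omitting them hides the worst damage.

**Question 3. What else is needed, and what may be concluded?**

Northern blots with probes for the two ends of 28S test where the fragments come from. Bacterial rRNAs of about 1.5 and 2.9 kilobases can imitate them, and a rat origin still leaves infection possible. Death is confirmed by counts falling below pretreatment levels, failure to regrow without drug, and increased sub-G1 DNA. The group may then describe disruption as associated with death, naming no pathway. Cells with a low index may nevertheless be dying.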